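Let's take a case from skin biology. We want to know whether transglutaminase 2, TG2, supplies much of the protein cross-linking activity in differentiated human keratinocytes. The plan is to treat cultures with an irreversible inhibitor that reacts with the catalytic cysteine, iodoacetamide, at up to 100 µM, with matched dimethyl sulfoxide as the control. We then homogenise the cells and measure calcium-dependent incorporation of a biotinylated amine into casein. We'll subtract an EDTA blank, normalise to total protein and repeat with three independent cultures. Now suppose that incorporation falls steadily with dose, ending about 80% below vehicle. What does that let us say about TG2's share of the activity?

Suppose I reported that TG2 supplies 80% of the activity and turned out to be wrong. Where would the error have slipped through? The vehicle accounts for solvent, the EDTA blank removes calcium-independent signal, and normalisation corrects for the amount of protein. None of them tells me which enzyme put the amine into casein. That attribution rests entirely on the inhibitor being selective.

Iodoacetamide is a small, general thiol alkylator with nothing to direct it to TG2. Every active transglutaminase uses a reactive catalytic cysteine, and the other family members also need calcium and can incorporate amines into casein. This would matter little if they were scarce, but differentiated keratinocytes are rich in TG1 and can also express TG3 and TG5, the enzymes that build the cornified envelope. TG2 is generally a minor component there. A whole homogenate includes membrane-bound TG1, so the competing activity is probably most of my signal. Inhibiting these enzymes together would give just the smooth dose response described.

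I also wonder about toxicity, since iodoacetamide depletes glutathione and inhibits glycolysis at these concentrations. Depending on exposure time, that could lower activity per milligram of protein indirectly. It is secondary, though, because the attribution would fail even in perfectly healthy cells.

I can say only that iodoacetamide treatment removes about 80% of the calcium-dependent amine incorporation. That does not establish TG2's share, and most of the lost activity is likelier to be TG1, with some TG3 or TG5. To measure TG2's contribution, I'd knock it out or down, confirm that differentiation and TG1 levels are preserved, and repeat the assay. A TG2-selective inhibitor, at a dose shown to spare TG1 and TG3, would provide a cross-check. I'd expect a much smaller fall than 80%.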